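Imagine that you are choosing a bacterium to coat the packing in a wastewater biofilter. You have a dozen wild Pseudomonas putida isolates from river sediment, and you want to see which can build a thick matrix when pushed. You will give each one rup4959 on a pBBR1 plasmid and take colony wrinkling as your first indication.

Now, how you deliver that plasmid could cost you your best isolate. Electroporate, and it may rearrange, leaving resistant cells that look smooth because the cyclase is broken. We have only one laboratory's word for that, but conjugation reportedly avoids it and costs little.

So mix your isolate with a donor and a pRK600 helper, leave them on a filter overnight, select, and score at least fifty exconjugants. Are they smooth? Then sequence the recovered plasmid, grow without antibiotic until it is lost, mate it back in, and score fifty more before blaming the isolate.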